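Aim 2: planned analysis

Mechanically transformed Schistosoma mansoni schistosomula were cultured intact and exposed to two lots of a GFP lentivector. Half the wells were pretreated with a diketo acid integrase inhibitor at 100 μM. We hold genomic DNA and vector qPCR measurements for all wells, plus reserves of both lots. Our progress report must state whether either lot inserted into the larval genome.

Counting only the inhibitor-sensitive signal as integration could score two working lots as failures. In intact schistosomula, treated wells should be expected to read about as high as untreated wells, or higher. Adding nevirapine is no dependable remedy, although it needs no metabolic activation. Each lot will be assessed as follows.

1. We will compare active, DNase-treated vector with the same dose heated for two hours at 65°C. Early and late cDNA at 24–48 hours should be near background in the heated arm.
2. We will preamplify between vector and host retrotransposons with two independent anchor sets, then perform vector qPCR. Relative provirus equals preamplified copies divided by copies in equally diluted, unamplified DNA. Active vector must clearly exceed heated vector.
3. Because heating cannot exclude DNA carried in by intact particles, we will sequence junctions, requiring the vector end and at least 30 uniquely mapped host bases at mapping quality 30. After removing duplicates and merging sites within 250 bases, we will report direct terminal CA joins separately, expecting a small minority.

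A lot passes with a heat-sensitive signal and authentic junctions. Drug insensitivity has not been widely replicated, so inhibitor effects will be described without affecting that decision.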